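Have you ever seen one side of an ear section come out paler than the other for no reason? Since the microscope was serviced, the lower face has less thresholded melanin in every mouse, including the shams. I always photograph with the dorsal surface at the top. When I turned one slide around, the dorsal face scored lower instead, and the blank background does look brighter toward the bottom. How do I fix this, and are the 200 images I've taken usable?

That's uneven illumination, probably from a condenser or lamp left off-center at the service. Your slide rotation shows that the paleness follows the optics.

Reset Köhler illumination with your imaging objective, fix exposure and white balance, and photograph a blank area. Aim for a profile flat within a few percent, or call the engineer back.

The 200 images are probably recoverable if the tissue isn't clipped to white. Before adjusting anything, capture about ten blank fields at the original settings and average them. Divide each raw image by that average in 32-bit, rescale, and apply one threshold throughout. Don't use the uncorrected numbers, because the bias mimics a dorsal increase.

Check that your rotated slide now scores the same both ways. If it doesn't, or the lighting changed between sessions, rephotograph the slides.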